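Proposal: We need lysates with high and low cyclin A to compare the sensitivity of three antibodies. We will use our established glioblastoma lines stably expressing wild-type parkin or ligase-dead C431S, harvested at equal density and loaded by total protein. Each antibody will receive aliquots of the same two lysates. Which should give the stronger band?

Review: Variation between harvests would ordinarily be the concern, but shared aliquots remove it from the antibody comparison. I paused instead at "ligase-dead", since a mutant named for one defect may have others, which then get attributed to the first. A mutation blocking self-association of a horse virus's Rev protein also misplaces it in the cell, making association seem more necessary than it is.

C431S likewise impairs parkin's repression of cyclin A transcription, and will very likely do so here. That misleads anyone who takes the extra cyclin as proof that parkin normally degrades it. You, however, draw no conclusion about mechanism. An antibody detects the extra protein whether it comes from faster synthesis or slower removal.

Expect the stronger band from C431S, because wild-type parkin lowers cyclin A and the mutant fails to. Prepare the two lysates and compare the antibodies as proposed.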